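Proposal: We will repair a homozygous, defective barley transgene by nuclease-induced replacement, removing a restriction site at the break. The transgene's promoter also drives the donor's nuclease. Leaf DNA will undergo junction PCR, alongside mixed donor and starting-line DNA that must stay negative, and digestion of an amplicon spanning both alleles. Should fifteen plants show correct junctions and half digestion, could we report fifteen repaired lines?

Review: Your mixed-DNA control addresses the familiar fear of junctions created during PCR. My concern is that identity rests on migration, and whatever migrates together gets counted together. In arginine chromatography, a peak contributed by unwashed glassware is similarly recorded as analyte.

Here the donor can build a real junction inside the plant and integrate elsewhere, while the resistant half may reflect mutation or cells that never form seed. Fifteen would probably be a large overestimate.

Please call them candidates, and put fully resistant plants with any junction, including oversized ones, ahead of them. Support is thin, but losing both sites probably identifies nuclease activity strong enough for heritable replacement. Test twelve selfed offspring per candidate for the junction without the original allele, and report repair only after blotting and long-range PCR of both ends.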